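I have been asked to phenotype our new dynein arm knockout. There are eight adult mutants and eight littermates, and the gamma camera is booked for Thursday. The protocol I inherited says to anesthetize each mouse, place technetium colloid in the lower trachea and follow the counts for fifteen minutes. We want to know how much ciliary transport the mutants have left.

Breathing will spoil that comparison. Exhalation moves mucus, so even immotile mutants could reach roughly 80% of normal clearance. I can't subtract airflow, because it contributes mainly when cilia fail.

I'll euthanize both groups by anesthetic overdose, immediately deposit tracer, and image them horizontal at 37°C. Working cilia should keep clearing, while immotile ones move almost nothing. Retained transport is 100 × mutant initial slope/control initial slope.

Results differ between laboratories, so I'll first confirm that euthanized controls approach their live rate and known immotile mice stay near zero.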